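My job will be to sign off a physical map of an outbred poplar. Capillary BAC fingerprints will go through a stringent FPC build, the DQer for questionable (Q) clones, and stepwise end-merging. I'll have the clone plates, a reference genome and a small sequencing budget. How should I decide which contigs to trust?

All these stages consult one kind of observation, so their errors will travel together. Two inhibitors read only in neuronal cell bodies can both miss calcium entry, probably because it happens out on the branches. My restricted view is band sharing, and I could approve unrelated regions joined by similar fingerprints.

In grapevine, chimeras can originate before end-merging and mostly persist at 1e-60. The DQer leaves them Q-rich, which gives me something to search for. Reports from other labs are mixed, so poplar needs its own check.

I'll sort by Q fraction and start above roughly 20%, adding random low-Q contigs to compare yields. Then I'll align repeat-masked BAC ends from along each. I'll split when at least two clones land on each of two chromosomes, and never on Q fraction alone.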